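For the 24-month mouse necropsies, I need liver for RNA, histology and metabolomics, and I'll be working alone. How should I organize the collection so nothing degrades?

Take one mouse at a time and freeze the metabolomics piece first, because metabolites shift within seconds, RNA within minutes and morphology more slowly.

1. Beforehand, label and prechill cryovials, cool a clamp in liquid nitrogen, and set out formalin and cassettes. Rehearse on a surplus mouse.
2. Keep fasting and time of day consistent, alternate groups, and allow 20 to 30 minutes per animal.
3. Use one approved euthanasia method throughout. Avoid CO2 if your protocol allows, since hypoxia distorts metabolites.
4. Immediately freeze-clamp 50 to 100 mg of left lateral lobe, ideally within 30 to 60 seconds, and note the delay. Without a clamp, drop small pieces straight into nitrogen.
5. Snap-freeze two 20 to 30 mg pieces of that lobe for RNA. RNAlater overnight at 4 °C also works, but never for metabolomics.
6. Put a 3 mm slice of uncrushed median lobe in at least ten volumes of 10% neutral buffered formalin for 24 to 48 hours, then transfer to 70% ethanol.
7. Finish the necropsy, holding frozen samples on dry ice until they reach the −80 °C freezer.

Tumors are common at this age, so glance over the liver before cutting, sample normal-looking tissue, and photograph and fix masses separately. If you need liver weight, weigh the remainder and add the sample weights afterward.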